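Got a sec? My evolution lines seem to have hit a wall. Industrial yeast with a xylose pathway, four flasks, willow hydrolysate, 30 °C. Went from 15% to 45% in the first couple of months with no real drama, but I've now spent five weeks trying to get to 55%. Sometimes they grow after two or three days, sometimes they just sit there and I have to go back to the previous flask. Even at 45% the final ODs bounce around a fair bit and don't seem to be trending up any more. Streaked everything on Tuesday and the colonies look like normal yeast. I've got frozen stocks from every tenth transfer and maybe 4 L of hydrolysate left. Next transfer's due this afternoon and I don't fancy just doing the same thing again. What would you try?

I'd stop pushing 55% and drop to about 40% this afternoon. Erratic growth at 45% suggests you're near the limit, where small differences in inoculum decide whether cells detoxify the medium before dying.

- Freeze all four lines today and keep the old flasks.
- Inoculate at a fixed OD, around 0.3 to 0.5 today, from actively growing cultures. Once growth is steady, work down to 0.1, as dense inocula can survive without adapting. Read washed cells, since hydrolysate colour interferes.
- Set the pH to 5.5 every time. Willow is rich in acetate, so small pH differences change toxicity considerably. Check that nutrients aren't being diluted as strength rises.
- Make later transfers as growth levels off, checking that xylose is gone. It's used last, so lean cultures that stall early may never be selected for using it. If ODs stay low with xylose left, branch those lines into hydrolysate with 10 g/L yeast extract.
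- After three consistent transfers, climb by two or three percentage points. Judge tolerance by lag and time to a set OD, and sugar use by residual xylose and final OD.
- Use 10 to 20 mL cultures and freeze the hydrolysate in well-mixed aliquots, reserving a litre for final testing.

This week, compare the parent, earlier stocks and current lines at 45% and 55%, at pH 5 and 5.8, after identical precultures. Rescue at the higher pH implicates acetic acid, while a long lag at both suggests furans or phenolics.

If current lines beat the stocks from five weeks ago, keep going. If not, screen clones now and restart from the best, with UV mutagenesis if you really need 55%. Whenever you screen, use hydrolysate with only your process nutrients, and rank xylose use ahead of lag.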